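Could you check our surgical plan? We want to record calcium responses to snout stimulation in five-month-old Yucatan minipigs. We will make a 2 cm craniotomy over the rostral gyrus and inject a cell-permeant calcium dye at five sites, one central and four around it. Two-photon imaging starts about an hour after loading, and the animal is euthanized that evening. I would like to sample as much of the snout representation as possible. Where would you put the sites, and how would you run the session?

I would put them where you have proposed. Placement needs special thought when a growing pig is closed up and imaged weeks or months later, because skull remodeling can carry the lateral rim over cortex that used to be exposed. Those experiments call for injections in the medial half. You start imaging an hour after loading, so the bone will be where you left it, and shifting the sites medially would needlessly narrow your coverage.

1. Center the craniotomy on the region you want to sample, keeping clear of the sagittal sinus.

2. Open the dura carefully and keep the cortex moist. If the brain is crowding the opening, ask your anesthetist about raising the head and bringing end-tidal CO2 to 33–35 mmHg.

3. Before injecting, confirm that the objective can focus at all five positions without touching bone. Move any obstructed position slightly inward.

4. Inject at the center and the four surrounding points, including the lateral one, adjusting each to miss the vessels.

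5. Photograph the surface and mark the sites against the vessel pattern so that you can find them under the microscope.

6. Cover the cortex with your usual transparent window, let the dye load, and check baseline fluorescence at each site. You do not need a ring to hold back bone ingrowth, since there is no healing period.

7. Record the responses at all five sites, keeping anesthesia and ventilation steady, and finish the procedure as scheduled.

If a site is dark, use your photograph to confirm that you are in the right place, then check focus, surface blood and dye delivery as you ordinarily would. Skull growth cannot have concealed it within the day, so it gives you no reason to drill farther laterally.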